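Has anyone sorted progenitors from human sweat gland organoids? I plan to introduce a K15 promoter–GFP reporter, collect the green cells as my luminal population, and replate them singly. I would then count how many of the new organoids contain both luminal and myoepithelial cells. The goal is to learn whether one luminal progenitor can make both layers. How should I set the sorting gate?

Establish what the green cells are first. In adult mouse sweat glands, K15-GFP marks basal cells, and K15-CrePR labels both luminal and myoepithelial layers. Even the mouse findings differ by lab, so your human organoids need their own test. At the intended culture age, stain freshly sorted cells for K8 and p63 or smooth muscle actin, setting the gate against reporter-free organoids. Any myoepithelial founders could be mistaken for versatile luminal progenitors. If they are nearly absent, proceed. Otherwise, add a validated luminal surface marker to the sort before replating.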